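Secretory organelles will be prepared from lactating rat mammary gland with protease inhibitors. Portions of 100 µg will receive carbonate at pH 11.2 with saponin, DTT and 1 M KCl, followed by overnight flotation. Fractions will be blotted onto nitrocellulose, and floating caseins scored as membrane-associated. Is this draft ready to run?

The scoring treats being found with a structure as belonging to it. Wherever a method leaves close neighbours unseparated, membership is inflated. In microscopy, a protein at the edge of one kind of membrane pit can be credited to a different pit next door.

Here the neighbour is luminal casein. Even this fortified carbonate leaves some behind, possibly aggregated or trapped in vesicles, and enough floats to misclassify β-casein. Dissociating the micelles at neutral pH extracts more completely, so please revise, working at 4°C.

1. Incubate for 30 minutes in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin.
2. Pellet at 110,000 g for one hour, keep the supernatant, and wash.
3. Float from 60% sucrose through 40% and 10% layers.
4. Confirm that the soluble marker protein disulfide isomerase is released and the membrane marker calnexin floats. Expect some floating αs1-casein, but no detectable β-casein.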